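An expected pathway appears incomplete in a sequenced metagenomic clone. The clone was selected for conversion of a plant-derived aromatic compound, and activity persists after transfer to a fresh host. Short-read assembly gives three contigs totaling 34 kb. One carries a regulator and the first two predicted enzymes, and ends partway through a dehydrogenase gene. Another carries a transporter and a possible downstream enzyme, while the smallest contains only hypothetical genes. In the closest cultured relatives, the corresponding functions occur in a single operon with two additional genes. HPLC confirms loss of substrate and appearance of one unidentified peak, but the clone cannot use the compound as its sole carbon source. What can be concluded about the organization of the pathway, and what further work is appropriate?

The clone very likely encodes at least one step in converting the compound, but the organization of the pathway is unresolved. Only genes on the same contig are known to be neighbors, and the two additional genes cannot yet be called absent.

The best working explanation is that the insert captures only part of the pathway, since 34 kb is already a plausible full insert for a fosmid or cosmid. Alternatively, the genes could lie in assembly gaps, or the source organism could use unrelated enzymes or a second locus. Failure to grow does not distinguish these, because the host may express the genes poorly or be unable to metabolize the product.

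The following order of work is appropriate.

1. Locate and count the vector junctions using reads that retain vector sequence. Sanger end sequencing can also locate them. If the dehydrogenase runs into vector, it was truncated during cloning. Otherwise, the break is probably an assembly gap. One insert gives two junctions. Four suggest mixed clones or one circle with two inserts separated by vector copies, which short-read assembly collapses. Separate inserts may come from different organisms and should be annotated independently.

2. Close the construct by nanopore sequencing of DNA from a single colony, aiming for 50 to 100x coverage and retaining the vector during assembly. Outward PCR from the contig ends and Sanger sequencing is a good alternative for short gaps.

3. Search the finished sequence for the missing functions with translated searches and domain profiles, including the hypothetical genes.

4. Identify the new peak by LC-MS and comparison with a standard, using a time course with empty-vector and cell-free medium controls. Roughly stoichiometric accumulation would locate the block. Host enzymes may contribute, as E. coli readily reduces aromatic aldehydes to alcohols.

5. Assign the activity by transposon mutagenesis or subcloning, with complementation to exclude polar effects. RT-PCR across gene boundaries can then test cotranscription.

If the pathway runs off the insert, screen the library by PCR for an overlapping clone. If it proves complete, test it in a host such as Pseudomonas putida, using a compatible vector and a strain that cannot already grow on the compound.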